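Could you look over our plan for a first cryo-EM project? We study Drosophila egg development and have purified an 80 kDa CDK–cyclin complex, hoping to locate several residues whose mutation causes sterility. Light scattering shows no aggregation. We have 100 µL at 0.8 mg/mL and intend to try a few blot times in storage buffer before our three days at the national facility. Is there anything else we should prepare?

Yes, prepare for preferred orientation. Relatives of your complex can present essentially one view in ice despite behaving perfectly in solution, which smears the side chains you need. Changing blot time is unlikely to cure it, tilting recovers only some missing information, and your stock is rather dilute for detergent.

Get the 21-residue, lysine-rich cryo-EM additive peptide that resembles the start of cyclin B1. Dilute your protein to 0.4 mg/mL and split it on ice. Add 200 µM peptide to one portion, then freeze both on plasma-cleaned holey gold grids.

Before you travel, record 500 or more movies of each, with live 2D classification and 3D refinement. Compare their angular plots and directional resolution, since the additive has little track record and may not suit fly proteins. Take only grids giving well-spread views and unstreaked maps, preferring untreated ones if they pass. If neither passes, consider removing flexible domains before turning to detergent or tilt. In the final map, remember that stray density near your residues could be additive.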